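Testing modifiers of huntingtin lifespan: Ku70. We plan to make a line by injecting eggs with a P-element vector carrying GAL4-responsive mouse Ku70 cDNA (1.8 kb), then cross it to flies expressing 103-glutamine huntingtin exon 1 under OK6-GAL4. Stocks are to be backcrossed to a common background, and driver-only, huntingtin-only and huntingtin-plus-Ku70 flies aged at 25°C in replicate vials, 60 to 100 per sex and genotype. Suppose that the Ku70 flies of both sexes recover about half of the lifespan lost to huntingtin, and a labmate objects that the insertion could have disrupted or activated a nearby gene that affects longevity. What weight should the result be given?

The labmate's mechanism is possible, since P elements favour promoter regions and backcrossing cannot separate an insertion from its local effects. However, the insertion will be heterozygous, so disruption would usually leave one working copy. Activation would require the vector to drive a neighbour, which a construct with its own cDNA and terminator does inefficiently. The affected gene would then have to offset half of a severe motor neuron toxicity in both sexes. Few random insertions would do that.

The vector's other parts also need considering. Its UAS sites could compete for GAL4 and lower huntingtin expression, which matters because polyglutamine toxicity depends on dose. Competition would require GAL4 to be limiting, however, and one additional short array of sites usually changes expression little. It could contribute, but is unlikely to explain so large a rescue. The eye-colour marker, usually mini-white, can influence physiology, but the comparison flies should already carry it on their driver and huntingtin transgenes, so another copy should matter little.

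The result should therefore be given substantial weight as evidence that Ku70 expression mitigates huntingtin toxicity in this model. An insertion effect is an unlikely explanation and does not justify discounting it. A second independent insertion would settle that objection, and huntingtin flies carrying a neutral UAS transgene would confirm that GAL4 competition is minor. The likeliest outcome is that the rescue survives both checks, although its exact size may vary with each line's expression level.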